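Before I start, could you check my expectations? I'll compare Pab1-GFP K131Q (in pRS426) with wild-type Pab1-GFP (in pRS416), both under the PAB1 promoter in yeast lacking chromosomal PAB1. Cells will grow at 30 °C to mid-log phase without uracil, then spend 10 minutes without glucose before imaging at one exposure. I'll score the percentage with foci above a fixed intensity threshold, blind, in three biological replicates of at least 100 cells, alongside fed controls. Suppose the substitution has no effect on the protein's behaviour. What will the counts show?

The comparison depends on how much Pab1-GFP each cell contains. pRS416 is centromeric and is held at roughly one to a few copies, whereas pRS426 is a 2-micron plasmid, typically present at roughly 20 or more, with wide variation between cells. The shared promoter does not equalise that dosage. Feedback on expression and selection against heavily overproducing cells may compress a tenfold gene excess, but a severalfold protein excess remains likely. Deleting chromosomal PAB1 makes the plasmid responsible for the entire supply.

That excess affects detection directly. If a focus has three times the brightness of its surrounding cytoplasm, a wild-type cell might show 300 units against a background of 100. With threefold more protein and identical partitioning, the mutant would show 900 against 300. A threshold of 400 would score only the mutant, and in the brightest cells even diffuse signal could cross it.

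The excess can also affect assembly. Pab1 is already abundant, roughly in the micromolar range, and extra protein does not bring a matching supply of poly(A) binding sites. Higher concentration may therefore alter condensation itself. Translation shuts down within minutes of glucose withdrawal, but visible granules develop more slowly, so at 10 minutes many are likely to be faint. The counts are unlikely to be at a ceiling that would hide the dosage effect. Fed controls may reveal constitutive foci, but cannot correct for better detection of those induced by starvation.

Even with a neutral substitution, the K131Q strain will most likely show a higher percentage of foci-positive cells after starvation, with brighter, more variable fluorescence and possibly some positives when fed. This would falsely suggest that K131Q promotes granule formation. Both alleles should be placed in pRS416, or integrated at the same locus, with comparable protein levels confirmed and foci scored relative to each cell's diffuse signal.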